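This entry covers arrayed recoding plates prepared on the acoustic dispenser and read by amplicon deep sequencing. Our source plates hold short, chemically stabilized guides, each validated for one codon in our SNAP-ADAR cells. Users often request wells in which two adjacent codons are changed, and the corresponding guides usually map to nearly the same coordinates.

Dispense both stock guides into one transfection mix, even when they overlap.

1. Use each validated dose. The guides appear to leave after editing, so separate rounds or dual-site designs probably waste effort.
2. Add controls pairing each guide with a distant, enzyme-recruiting guide at equal total dose, because evidence across guide pairs is thin.
3. Compare G/(A+G) read fractions at each site. Stagger or redesign only for losses unique to the overlapping pair, since those indicate interference.
4. Titrate the dose if every partner reduces editing, since enzyme or delivery is probably limiting.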